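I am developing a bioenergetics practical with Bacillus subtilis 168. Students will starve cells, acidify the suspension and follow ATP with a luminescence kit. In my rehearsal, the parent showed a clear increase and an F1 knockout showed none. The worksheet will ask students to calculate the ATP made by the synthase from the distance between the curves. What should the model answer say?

With those curves alone, it should say, "The increase fits synthase activity, but the knockout may be generally impaired." Starved F1 knockouts can lose the ability to make ATP by substrate-level routes as well, so the distance may overstate the synthase's contribution.

To support a calculation, expand the practical:

1. Add an FO knockout. Such a strain can keep its metabolism working and still show an increase after acid.
2. Have students dispense each starved strain into three tubes, for acid, a mock addition and glucose at 5 mM.
3. Have them express ATP per biomass, subtract time zero, and then subtract the mock tube's change.
4. Make them judge glucose first, rejecting any knockout that responds far less than the parent. Colony counts cannot substitute, since cells that recover on agar may make little ATP in the tube.
5. Let them subtract an accepted knockout's acid response from the parent's. This tentatively measures ATP needing intact synthase, and the knockout's remaining increase has no assigned source. Without an accepted knockout, there is no numerical answer.

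This caution rests on limited evidence from Zymomonas. Bacillus may differ, so rehearse the glucose tubes to learn which knockout is usable.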